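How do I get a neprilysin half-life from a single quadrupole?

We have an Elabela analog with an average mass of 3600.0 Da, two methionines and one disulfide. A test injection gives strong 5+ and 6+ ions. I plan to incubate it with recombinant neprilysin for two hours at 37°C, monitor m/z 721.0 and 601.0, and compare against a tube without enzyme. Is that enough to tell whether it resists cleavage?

The two methionines are what catch my eye. Oxidation moves peptide out of your chosen channels without cutting it, and can affect close to half the material in two hours. You could get a convincing half-life for a completely resistant analog. **Record the oxidized full-length forms and count them as uncleaved.**

Your enzyme-free tube may miss this, since oxidation may depend on the enzyme preparation. Evidence on that is limited and the cause is unsettled, so measure it in each aliquot.

1. Put a stable internal standard, such as N,N-dimethylbenzamide, in the reaction. Take time zero before adding neprilysin, and quench aliquots with an equal volume of 0.5 M EDTA. Digest angiotensin II in parallel.

2. Scan the first and last samples over m/z 300–1200 for fragments and oxidized analog.

3. Monitor each full-length form at m/z = (M + 15.999n + 1.007z)/z, with average mass M, n added oxygens and charge z. For n = 0, 1 and 2, use 721.0, 724.2 and 727.4 at 5+, and 601.0, 603.7 and 606.3 at 6+. Include higher n if present, and keep the charge states fixed.

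4. Integrate each form at its own retention time, expecting sulfoxides to elute earlier. A cut within the disulfide loop adds 18 Da, which your instrument can confuse with 16 Da. Reduce any doubtful sample, since only cleaved peptide will split.

5. Summing over charge states, calculate R = (unmodified + all oxidized areas)/standard area. Percent uncleaved is 100 × R(t)/R(0). Report the oxidized fraction separately.

6. If the total drifts as oxidation grows, calibrate with deliberately oxidized analog and divide each area by its relative response.

A steady total without fragments supports resistance, provided angiotensin II was cut. Fit a half-life if the total drops and fragments accumulate. Loss without fragments calls for checking adsorption or other modifications. The sum does not measure activity, because oxidized analog may be less potent.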